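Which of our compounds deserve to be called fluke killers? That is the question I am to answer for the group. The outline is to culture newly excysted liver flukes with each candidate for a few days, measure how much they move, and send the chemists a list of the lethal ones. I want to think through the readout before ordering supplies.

I need to order dyes, because movement cannot separate paralysed flukes from dead ones. In cultured, newly excysted Fasciola hepatica of the Italian strain, niclosamide and its relative MMV665807 abolish movement, yet most juveniles stain as alive after three days. Our candidates might or might not do likewise, and any that did would wrongly top my list.

I will include solvent-only and killed controls, first trying 40 µM triclabendazole for 72 hours on a susceptible strain. Directly after measuring movement, I will wash the same flukes three times with phosphate-buffered saline at 37°C. Next comes 60 µL per well of 0.5 µg/mL fluorescein diacetate with 4 µg/mL propidium iodide, for 20 minutes at 37°C in darkness, followed by imaging in both channels.

Green-only means viable, red-only means dead, and ambiguous flukes get a separate tally. Unless solvent controls are green and killed controls red, I fix the stain first.

The chemists will get movement results labelled as motility inhibition. I will list a compound as lethal only when its red-only counts exceed solvent across replicate wells.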